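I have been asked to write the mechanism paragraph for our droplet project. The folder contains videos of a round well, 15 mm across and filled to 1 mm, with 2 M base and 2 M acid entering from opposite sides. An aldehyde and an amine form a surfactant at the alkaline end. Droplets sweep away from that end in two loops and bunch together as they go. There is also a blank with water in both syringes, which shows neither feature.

The blank cannot carry this argument. Putting water in the syringes removed the density contrast along with the chemistry, so I still don't know which one makes the loops. Strong feeds can make them with no surfactant present.

How large could that effect be? I will use Δρgh³/(48μL), with gravity g, depth h, viscosity μ and width L. The feeds differ in density by about 50 kg/m³, giving roughly 0.7 mm/s before dilution. That is too fast to ignore.

What I need most is a run without aldehyde and another without amine, both with the real feeds at the original rate and fill height. Each gets a two-minute average velocity map and, separately, a record of bunching. If both still loop but neither bunches, I will write that the feeds suffice for circulation and the surfactant is needed for clustering. Slower loops would leave room for a surfactant contribution.

I can only call buoyancy a candidate until I have equalised the bath and feed densities with a barely surface-active additive and seen whether the flow weakens.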